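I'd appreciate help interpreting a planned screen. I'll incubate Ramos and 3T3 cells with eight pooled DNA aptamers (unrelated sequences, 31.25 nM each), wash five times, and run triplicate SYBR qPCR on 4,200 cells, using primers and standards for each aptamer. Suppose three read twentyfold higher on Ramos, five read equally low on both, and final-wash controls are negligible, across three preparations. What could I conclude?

Let's ask what could give us a twentyfold difference, about 4.3 cycles, without preferential binding.

One candidate is primers amplifying the wrong member of the pool, so that one real binder looks like three. For that, the other two primer pairs would have to amplify it efficiently enough to rise well above background. That could happen with shared primer-binding flanks or close relatives, but we have unrelated sequences with their own primers. Chance mispriming at both ends of such a short template should be orders of magnitude less efficient than the intended reaction. The five low readings also rule out general cross-amplification, so I wouldn't expect this to change our hits.

We also have cellular material in the reaction, and Ramos is human while 3T3 is mouse. Could genomic products or unequal inhibition fool SYBR? Our 4,200 cells contribute roughly a few tens of nanograms of DNA, an ordinary PCR load. Three separate primer pairs would each need a substantial human-specific product, which is unlikely, and melt curves with cells given no aptamer would readily reveal it. General inhibition or unequal cell recovery should shift all eight readings together, yet five match between the lines.

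Then there's leftover free aptamer. The negligible final washes argue against that, and simple carryover wouldn't pick out the same three sequences on one cell line in three preparations. General Ramos stickiness fails for much the same reason.

We can therefore conclude that those three aptamers reproducibly associate preferentially with Ramos, with about twentyfold more retained per cell than on 3T3 under these pooled conditions. The other five show no detectable preference at 31.25 nM after five washes, although weak or rapidly dissociating binders could be among them. We should take the three forward as Ramos-selective relative to 3T3. Their affinities, targets and selectivity against other human cells are separate questions.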